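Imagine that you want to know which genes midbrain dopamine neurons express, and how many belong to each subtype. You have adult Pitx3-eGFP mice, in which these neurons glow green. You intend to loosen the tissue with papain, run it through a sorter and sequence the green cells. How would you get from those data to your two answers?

Start by separating two claims. Virtually every midbrain dopamine neuron is green, which makes this mouse good for inclusive labelling in sections. But some green cells are not dopamine neurons. More than half of what you sequence can be low in the dopamine transporter, Dat, and about half of that group lacks Th and the dopamine machinery. Half of a half means that a quarter of your pool could be the wrong cells.

So classify your clusters by Dat, Nxph4, Gad2 and Th, and combine only the ones expressing Th. For a bulk library, stain some sorted cells first. If they are mixed, the first thing to try is requiring a red Dat-Cre reporter too. That selects Dat-high cells, and since it isn't an established sort, you must verify its purity.

Now for abundance. In tissue, the Dat-low share is estimated at just a tenth. Why the difference? Probably the long-projecting Dat-high neurons survive isolation badly, but that is unproven, and tissue methods may miss Dat-low cells. Use the sort to discover subtypes, then, and count them in age-matched sections.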